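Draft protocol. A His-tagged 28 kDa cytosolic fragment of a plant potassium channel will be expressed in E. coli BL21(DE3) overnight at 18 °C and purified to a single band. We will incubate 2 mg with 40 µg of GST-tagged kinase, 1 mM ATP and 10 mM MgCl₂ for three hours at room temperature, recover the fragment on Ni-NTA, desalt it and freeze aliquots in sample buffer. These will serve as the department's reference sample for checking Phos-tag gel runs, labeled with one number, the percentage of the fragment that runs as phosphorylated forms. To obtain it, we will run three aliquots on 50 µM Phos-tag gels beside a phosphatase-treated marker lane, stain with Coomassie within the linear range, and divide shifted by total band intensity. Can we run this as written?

We should first be clear about what the label claims. It gives the percentage of this batch that runs shifted, so we don't need complete phosphorylation or a count of phosphates per molecule. A phosphorylated form that comigrates with unmodified protein would spoil a claim about chemical occupancy, but would leave our number correct.

Could the reaction run short of ATP? We have about 71 nmol of fragment, and an assumed 1 mL reaction holds 1,000 nmol of ATP, a fourteenfold excess. We don't know the kinase's rate, but partial conversion is useful here because it leaves both shifted and unshifted bands. Likewise, if Ni-NTA recovers some forms better than others, we are measuring after that selection, on the same material everyone will use.

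Could something else be counted as a shifted band? The kinase is only 2% of the fragment's mass before purification. Even if all of it came through and overlapped a shifted band, it would add at most about two percentage points, and Ni-NTA should remove most of it. The fragment starts as a single band, and the phosphatase lane locates the unmodified form. Coomassie binding is little affected by a few phosphates, and taking a ratio within each lane, in the linear range, cancels loading differences without any transfer or antibody bias.

We might also worry about drift or distorted bands. Desalting removes the ATP, magnesium and imidazole, sample buffer denatures residual enzymes, and the usual serine, threonine and tyrosine phosphates keep well frozen. Three aliquots say nothing about variation between preparations, but we are labeling only this one, and they do test its repeatability.

None of these effects looks large enough to undermine a reference for checking gel runs. We can be confident in running it as written.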